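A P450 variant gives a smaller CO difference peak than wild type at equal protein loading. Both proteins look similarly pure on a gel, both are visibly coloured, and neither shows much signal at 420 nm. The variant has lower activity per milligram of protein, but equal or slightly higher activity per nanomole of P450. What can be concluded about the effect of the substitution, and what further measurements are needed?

The substitution lowers the amount of detectable P450 per milligram, with no evidence that it impairs catalysis under these conditions. The likeliest explanation is poorer heme incorporation or retention. Apoprotein looks identical on a gel, and colour shows only that some heme is present. The weak 420 nm signal argues against much P420.

However, the CO assay counts only enzyme that becomes reduced and binds CO. If the variant does either incompletely, active enzyme is undercounted and its turnover is overestimated, which could conceal a catalytic defect.

I would make these measurements in order:

- Measure total heme by pyridine hemochrome and compare Soret to A280 ratios. Low heme per protein that matches the CO value indicates apoprotein, whereas normal heme suggests undercounting.
- If heme exceeds P450, follow the CO spectrum for 20 minutes, then repeat with substrate, redox partners and NADPH. A growing peak indicates slow reduction, while a fading one suggests an unstable complex.
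- Determine kcat and Km using the verified enzyme concentration, since one substrate concentration can hide changes in either.
- Repeat with three independent preparations alongside wild type, because heme loading varies between batches.

Consistently low heme with normal kinetics would support an effect on folding or heme binding. Comparing heme loss during mild heating would then test whether retention is the weakness.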